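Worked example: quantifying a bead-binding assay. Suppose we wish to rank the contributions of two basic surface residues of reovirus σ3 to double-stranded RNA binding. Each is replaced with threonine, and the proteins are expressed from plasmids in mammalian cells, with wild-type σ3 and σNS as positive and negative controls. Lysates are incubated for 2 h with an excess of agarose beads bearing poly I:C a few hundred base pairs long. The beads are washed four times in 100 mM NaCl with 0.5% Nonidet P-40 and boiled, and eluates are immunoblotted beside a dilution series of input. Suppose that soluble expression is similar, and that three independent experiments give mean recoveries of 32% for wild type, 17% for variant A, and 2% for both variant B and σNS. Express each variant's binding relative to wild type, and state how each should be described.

Variant A retains about 50% of wild-type binding and should be described as partially impaired. Variant B shows no detectable binding above background. The residue replaced in B therefore makes the larger contribution in this assay.

Because σNS is the negative control, its 2% recovery defines nonspecific retention and is subtracted from every value. Wild type gives 32 − 2 = 30% specific recovery. Variant A gives (17 − 2)/30 = 0.50, and variant B gives (2 − 2)/30 = 0. Omitting the subtraction would give 53% and 6%, wrongly crediting B with residual activity.

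The comparison is fair because soluble expression is similar, the beads are in excess, and the input dilution series converts band intensity into a fraction recovered. These figures describe retention through four washes, so A's halved recovery does not imply an exactly twofold change in dissociation constant, and B could retain an interaction too weak to survive washing. Report the normalised means with their spread across the three experiments.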